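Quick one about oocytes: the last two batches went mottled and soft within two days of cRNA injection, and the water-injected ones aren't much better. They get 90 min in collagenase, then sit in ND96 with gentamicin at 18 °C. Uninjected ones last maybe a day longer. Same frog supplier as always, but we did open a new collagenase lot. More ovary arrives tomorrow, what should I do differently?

My bet is overdigestion by the new collagenase, since lots vary in activity and even your uninjected oocytes are dying.

Tomorrow, tease the ovary into small clumps and digest at your usual concentration in calcium-free OR2, rocking gently. Remove portions at 30, 45 and 60 minutes, and run the old lot alongside if any remains. Use the shortest time that frees most oocytes, wash five or six times, and rest them overnight before injecting only firm, evenly pigmented ones. Make fresh ND96 with gentamicin, change it daily and remove dying cells promptly.

Also keep some undigested oocytes. If only those survive, blame the enzyme and defolliculate by hand after a brief digest. If they die too, check the incubator's actual temperature and ask the supplier about ovary quality.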